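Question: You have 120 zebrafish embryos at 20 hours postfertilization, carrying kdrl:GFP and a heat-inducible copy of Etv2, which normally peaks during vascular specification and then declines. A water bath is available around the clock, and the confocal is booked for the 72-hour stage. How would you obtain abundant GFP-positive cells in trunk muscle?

Model answer: Two free days allow a normally brief signal to be given many times. However, yield can fall once an input passes its optimum. In labeling ketones in natural organic matter, a large reagent excess gives nearly as little product as an underdose, for unknown reasons. Extra shocks are the corresponding excess here, and could make responsive muscle appear unresponsive.

In zebrafish, four Etv2 inductions 12 hours apart leave essentially no ectopic kdrl:GFP, whereas one gives a robust response. With human cultures I would also try several continuous days, with and without withdrawal, because those cells can convert under sustained induction. These embryos should get 30 minutes at 38.5°C once, at 24 hours, alongside siblings lacking inducible Etv2. I would not reheat them if the signal faded.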